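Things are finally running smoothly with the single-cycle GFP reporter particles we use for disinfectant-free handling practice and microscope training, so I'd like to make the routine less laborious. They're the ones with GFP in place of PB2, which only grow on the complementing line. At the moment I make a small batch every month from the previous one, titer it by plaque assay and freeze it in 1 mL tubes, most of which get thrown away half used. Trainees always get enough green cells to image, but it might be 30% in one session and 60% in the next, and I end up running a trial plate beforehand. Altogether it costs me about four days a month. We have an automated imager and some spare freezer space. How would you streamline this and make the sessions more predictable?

Make one large batch a year and freeze it in single-session aliquots. Monthly passage accumulates defective particles and GFP loss, which probably explains much of your variation.

1. Grow your earliest good stock on complementing cells at an MOI of about 0.01, keeping some as seed for future batches. Going much lower may favor particles lacking the GFP segment, which could still form plaques because the cells supply PB2.
2. Clarify, mix and store at -80 °C in roughly 50 to 100 microliter aliquots.
3. Confirm once that the batch cannot spread on ordinary cells.
4. Replace plaque assays with an imager dilution series, using a thawed aliquot on your training cells, and choose the volume giving 50% green.
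5. Keep cell density, inoculum volume and imaging time constant.

You can then drop the trial plate and simply log each session's percentage. If it drifts, check the cells first, then retiter.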